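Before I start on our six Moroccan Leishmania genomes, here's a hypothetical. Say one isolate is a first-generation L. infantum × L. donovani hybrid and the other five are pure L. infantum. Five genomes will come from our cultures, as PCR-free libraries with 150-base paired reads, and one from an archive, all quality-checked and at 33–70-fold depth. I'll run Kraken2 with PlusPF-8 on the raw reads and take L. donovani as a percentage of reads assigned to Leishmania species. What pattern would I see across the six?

I'd expect five low values and one clear outlier. A first-generation hybrid carries a chromosome set from each parent, so its species-informative reads should split very roughly evenly, while the pure isolates should be overwhelmingly L. infantum.

These species are very close, though, so could Kraken2 call enough ordinary infantum reads donovani to blur that? Both are represented in the database, and k-mers they share map to their common ancestor. Most reads will therefore stop at the species complex or genus and stay out of your denominator. Sequencing errors, reference gaps and strain variants will produce some donovani calls, but Moroccan infantum should be close to the Spanish reference, so that background should be small and similar across the five. The 8 GB cap discards many k-mers, but your depth leaves plenty of informative reads.

So the pattern should hold. As a rough estimate, you'll see a few percent or less in the pure isolates and several tens of percent in the hybrid, depending on how closely its donovani parent matches the reference.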